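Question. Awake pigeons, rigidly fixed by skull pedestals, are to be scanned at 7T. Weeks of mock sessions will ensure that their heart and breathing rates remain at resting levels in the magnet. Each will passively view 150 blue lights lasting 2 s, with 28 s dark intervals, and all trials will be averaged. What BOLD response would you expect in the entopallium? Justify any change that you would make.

Model answer. Restraint stress is unlikely to distort the result, because the birds will be trained until their heart and breathing rates stay at rest.

However, the design relies on attention while supplying no motive for it. Unoccupied subjects lapse, and averaging missed stimuli with perceived ones dilutes the response. Here the lapses take the form of dozing with closed eyes. An engaged pigeon, drinking at each light, gives a peak of roughly 1% at about 5 s. These birds will probably give less, although no figure can be put on the shortfall, and the tissue might wrongly be judged weakly responsive.

The change is to motivate every trial without adding a task. With ethical approval, water is withheld overnight and restored after the session. About 0.2 ml is offered at the beak tip for 1 s during each light, with the lower jaw left free. The evidence for the benefit is informal, but the cost in motion is slight, as a rigidly fixed head should shift by less than 0.05 mm. The response now includes the effects of water. That is better managed than avoided, by recording drinking with a piezoelectric jaw sensor and confining the measurement to the primary visual entopallium, away from the nucleus basalis, which jaw movements activate.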